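Dear colleague,

Seven minutes in protease can prepare one strain of nematode larvae for antibody staining, while another needs half an hour. Nobody knows why they differ. But if the outer cuticle remains intact, antibodies stay outside, and the cells within seem to lack a protein that they contain.

Electron microscopists meet something similar in the kidney. Antibodies carrying gold beads mark cell surfaces well, yet may barely mark a protein in the dense basement membrane, probably because they cannot squeeze in. Either blank invites a conclusion about a target that the reagent may never have met. That brings me to your project.

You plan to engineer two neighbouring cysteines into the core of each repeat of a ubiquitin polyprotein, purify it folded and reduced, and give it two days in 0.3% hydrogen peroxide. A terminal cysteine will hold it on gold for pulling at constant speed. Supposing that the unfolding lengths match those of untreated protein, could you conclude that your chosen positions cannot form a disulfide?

Your test also depends on something crossing a dense layer, and failed entry would look just like failed chemistry. Peroxide is your antibody, and the fold is your cuticle or matrix. In titin domains, buried pairs quite able to bond stay mostly reduced after days of peroxide, probably because it is shut out. I can only suspect this of ubiquitin, but you could discard a good design.

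Digesting the barrier would destroy your sample, so try what works for titin. Clear away reductants and EDTA, then incubate overnight in 1 mM CuCl₂ plus 0.3% peroxide, with one aliquot cold and another at room temperature. Follow with 20 mM TCEP on ice for 30–60 minutes, which should free the anchor and spare core bonds, then size exclusion. Pull these beside your peroxide-only sample. Steps shortened by the predicted length would show that your positions can bond.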